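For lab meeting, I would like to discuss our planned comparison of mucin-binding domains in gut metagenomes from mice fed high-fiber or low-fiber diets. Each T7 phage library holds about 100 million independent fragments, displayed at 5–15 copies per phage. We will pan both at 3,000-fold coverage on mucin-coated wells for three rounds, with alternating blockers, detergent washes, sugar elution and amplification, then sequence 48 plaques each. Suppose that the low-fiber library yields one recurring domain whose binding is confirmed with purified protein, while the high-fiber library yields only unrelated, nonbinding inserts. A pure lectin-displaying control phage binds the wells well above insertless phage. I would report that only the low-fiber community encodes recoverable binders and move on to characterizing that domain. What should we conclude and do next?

Your low-fiber domain would stand on its purified-protein binding, so the question is how much the empty high-fiber result means. Too little input is an unlikely explanation at 3,000-fold coverage. Bad coating is also unlikely, since the control binds, and alternating blockers makes selection for a blocker less of a concern.

The comparison still assumes that a rare binder would have been recovered from the high-fiber library. Your control shows that a pure population sticks to the wells, which is a much easier task than emerging from 100 million competitors. A single clone must gain about two millionfold to appear once among 48 plaques, or roughly 130-fold per round, and more to recur. A binder enriched thirtyfold per round could look excellent in the pure assay and remain invisible in your sequences. Meanwhile, phage with short or undemanding inserts can gain during every amplification. Unrelated nonbinders are just what you would expect from a selection that has not yet risen above background.

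Doesn't the low-fiber success answer this? It shows that the procedure can recover one domain from one library. That domain might have started out abundant, amplified unusually well, or responded particularly well to your eluting sugar. It also says nothing about whether something in the other library interferes, such as displayed enzymes trimming the mucin glycans, although I consider that less likely than insufficient enrichment.

Against this, low fiber is known to favor mucus-foraging bacteria, so a real difference is plausible. But such bacteria also live in fiber-fed mice. I therefore think missed binders are considerably more likely than absent ones, and one hit against none cannot establish a diet effect.

Go ahead with characterizing the domain, but report the high-fiber screen as inconclusive. Before comparing the communities, spike your lectin phage into both libraries at about one in 100 million and repeat the three rounds, following it by specific qPCR. Failure to recover it would expose the selection's limit. Recovery from both would support the narrower statement that the high-fiber library lacks binders performing comparably under these conditions.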